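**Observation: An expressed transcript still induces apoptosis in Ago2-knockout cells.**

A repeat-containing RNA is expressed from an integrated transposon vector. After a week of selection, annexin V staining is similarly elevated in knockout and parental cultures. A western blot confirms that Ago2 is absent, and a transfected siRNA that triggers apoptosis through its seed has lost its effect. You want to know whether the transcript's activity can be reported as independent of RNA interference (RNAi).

**Possible cause:** Either another mechanism is responsible or the cells still support seed-based repression. Neither existing check distinguishes these, because vector-derived shRNAs can function in an Ago2 knockout even when transfected siRNAs cannot.

**Test:** Clone at least two validated seed-acting shRNAs and a scrambled sequence into comparable transposon vectors. Select both cultures for a week, confirm expression and stain as before. Compare every construct with its negative control in the same genotype.

**Interpretation:**

- If the knockout protects against the shRNAs but not the transcript, report evidence against RNAi.
- If the shRNAs remain effective, or you have not tested them, claim only that Ago2 is dispensable in this line. RNAi is unresolved.

**If the shRNAs remain effective:** Delete additional Argonautes and repeat the controls, or try another cell line. Measure Ago4, because removing Ago1, Ago2 and Ago3 may leave some activity.

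**Limits:** Delivery matters less for effects that require Ago2 slicing. Experience with seed effects varies across laboratories, so run the siRNA in parallel to see whether your cells show the discrepancy.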